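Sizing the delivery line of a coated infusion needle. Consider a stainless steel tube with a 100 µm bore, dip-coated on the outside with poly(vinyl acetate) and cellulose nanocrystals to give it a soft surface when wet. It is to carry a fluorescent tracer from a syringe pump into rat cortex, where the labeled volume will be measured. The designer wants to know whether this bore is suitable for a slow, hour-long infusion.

The material that forms the fluid path decides the matter. Channels molded and bonded in this composite require heat-pressing to retain their depth, and a 50 µm width for implantation, since wider, 100 µm ones can collapse in cortex. Here steel encloses the flow, so softening of the coating cannot flatten it.

Ordinary sizing applies. Calculate the pressure drop as 128µLQ/(πd⁴), using viscosity µ, length L, flow Q and bore d, and compare it with the pump's rating. Flush the tip clear, prime the line, and use the 100 µm tube with its coating as dried.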